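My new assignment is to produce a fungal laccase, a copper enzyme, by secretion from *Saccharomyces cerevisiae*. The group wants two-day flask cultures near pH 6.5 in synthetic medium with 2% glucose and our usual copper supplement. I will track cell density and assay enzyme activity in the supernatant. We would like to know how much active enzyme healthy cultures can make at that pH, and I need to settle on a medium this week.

I should use 2.5 g/L each of ammonium sulfate and urea with dilute citrate-phosphate, and pilot it before production. Plain ammonium medium would slide to about pH 3.5. Unbuffered urea alone gives a long lag, and so does even 35 mM citrate-phosphate at pH 7, uncomfortably close to my target. In BY4741, the blend keeps growth normal and the fall within roughly half a unit.

My bottle will also contain glucose, copper, drop-out mix and 1.7 g/L nitrogen base with no amino acids or ammonium sulfate. I will add 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, adjust to 6.5 with either, and filter it so that heat never reaches the urea.

Two things make the pilot necessary. Those buffer amounts are interpolated between established targets, and citrate binds metals, so it might reduce the copper available to my enzyme. Good growth alone would not settle that.

I will run the blend beside our ordinary medium, comparing lag, growth rate and laccase activity, with supernatant pH readings at 0, 24 and 48 hours. Production starts only once both pH and activity hold up.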